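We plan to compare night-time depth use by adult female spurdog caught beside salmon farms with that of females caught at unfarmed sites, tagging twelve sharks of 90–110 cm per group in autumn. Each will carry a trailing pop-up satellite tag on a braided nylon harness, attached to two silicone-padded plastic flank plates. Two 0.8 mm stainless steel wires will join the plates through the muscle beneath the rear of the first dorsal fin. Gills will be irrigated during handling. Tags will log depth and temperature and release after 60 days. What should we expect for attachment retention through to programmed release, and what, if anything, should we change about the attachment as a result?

Retention for 60 days requires the wires to stay seated, the harness to stay intact and the tag to avoid snagging. The most plausible failure peculiar to spurdog involves the harness, because each dorsal fin has a spine at its leading edge. Braided nylon sweeping across a spine with every tailbeat could fray long before release.

Your attachment sits behind the first spine, however, and the tag trails away from it. From approximate body proportions, I would put the second spine 20–25 cm farther back in females of this size. A usual short harness of around 10 cm ends well before that, and buoyancy lifts the tag off the back. The antenna might reach the second fin, but the load-bearing nylon should not.

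Thin wires could also cut through muscle. Assuming a tag about 4 cm across and a cruising speed of 0.5 m/s, drag is roughly 0.1–0.2 N. Two 0.8 mm wires, each crossing perhaps 3 cm of tissue, would bear on it at only a few kilopascals. Bursts will raise that briefly, but the paired wires resist rotation, the plates prevent sideways pull-through and the silicone limits chafing. Some local irritation is likely, whereas cutting out within two months seems unlikely.

Adult spurdog grow too slowly to outgrow the plates in that time, and autumn fouling and stainless steel corrosion should be modest over so short a deployment. Farm nets and moorings could snag an occasional tag, but being caught beside a farm does not imply regular contact with them, and a stronger attachment could turn a lost tag into a trapped shark.

I would expect most of your 24 tags to stay on until programmed release, with the ordinary risk of a few early losses. That is a mechanical judgment from estimated dimensions, so it does not support a precise percentage. With a harness of the usual short length, go ahead with the attachment as designed.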